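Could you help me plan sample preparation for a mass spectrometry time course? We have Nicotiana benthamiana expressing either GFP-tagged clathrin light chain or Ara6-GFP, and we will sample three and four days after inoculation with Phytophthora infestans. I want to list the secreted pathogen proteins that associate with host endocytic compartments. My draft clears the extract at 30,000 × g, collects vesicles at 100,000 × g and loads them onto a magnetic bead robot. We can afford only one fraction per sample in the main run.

Plan to give the robot the 30,000 × g pellet. Your draft probably discards most of the recoverable effector. Free coated vesicles are small, but plant vesicles shed clathrin gradually and still carry it at the early endosome. This is the likely reason that both baits recover effectors mainly from material that sediments early.

1. Inoculate densely, since few vesicles carry effector. Include uninfected leaves as a background control.
2. Homogenize cold, without detergent, and remove debris at low speed.
3. Spin at 30,000 × g and keep the pellet. Spin the supernatant at 100,000 × g and keep that pellet too.
4. For a pilot, resuspend each pellet and capture it separately on anti-GFP beads. Leave detergent out of the robot's binding and wash buffers.
5. Blot eluates from equal amounts of tissue for GFP and a known effector. Compare total effector and effector divided by captured bait, then commit your instrument time. Crude pellets can both contain bait and effector, and both eluates can contain endosomal markers, so neither observation settles the choice.
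6. Check that a similarly tagged secreted protein that stays outside host cells is absent after capture. Endoplasmic reticulum, Golgi and chloroplast markers should also disappear.
7. Express key candidates without their signal peptides in the host cytoplasm. They should co-precipitate with a known partner but not with either bait, which argues against direct binding.
8. Confirm that fluorescent puncta stain with FM4-64 and disperse in Triton X-100 without loss of bait protein.

The pilot matters because support for the slower pellet is qualitative and covers few effectors, with no established fold difference. Report your hits as associated with these compartments. To place them inside, you will need further evidence such as protease protection.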